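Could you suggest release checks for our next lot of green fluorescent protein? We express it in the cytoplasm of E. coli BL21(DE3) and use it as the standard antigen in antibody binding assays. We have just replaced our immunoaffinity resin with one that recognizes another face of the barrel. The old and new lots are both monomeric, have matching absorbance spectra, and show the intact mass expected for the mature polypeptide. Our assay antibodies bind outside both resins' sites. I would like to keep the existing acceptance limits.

Matching masses, spectra and size profiles arise when two resins recover the same folded molecular species, and that is the sensible reading here.

Such agreement can mislead with a heavily glycosylated antigen, such as HIV-1 Env. There, an antibody column may favor certain glycoforms, changing binding at remote epitopes while every preparation still looks native. Your protein comes from the cytoplasm of ordinary E. coli, which does not glycosylate it, and its mass agrees with that. The resins have no glycoforms to choose among.

Go ahead with your normal lot release:

1. Exchange the new lot into the usual storage buffer and measure its concentration by absorbance.
2. Run a gel to check purity and look for antibody leached from the resin.
3. Run your routine binding curve in replicate beside a retained aliquot of the old lot.
4. Release the lot if it meets the existing limits.

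This resin change gives you no reason to commission glycan analysis or to map every epitope on parallel purifications.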